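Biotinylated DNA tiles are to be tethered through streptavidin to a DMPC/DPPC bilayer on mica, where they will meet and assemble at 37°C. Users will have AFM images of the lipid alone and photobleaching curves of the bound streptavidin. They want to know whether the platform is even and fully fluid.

1. Compare streptavidin's diffusion and mobile fraction with equally loaded DMPC, matching mica, anchors and temperature. Neutravidin on glass-supported 70:30 DMPC/DPPC recovers completely despite slower diffusion, so refilling is insufficient.
2. Scan by AFM at 37°C before and after coupling. Limited wafer imaging shows that smooth-looking blend gaining unidentified nanoscale features with neutravidin. Streptavidin on mica needs its own check.
3. Report any mobility deficit exceeding replicate scatter, and accept the platform as even only if its coated scans are, because the tiles will assemble on that surface.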